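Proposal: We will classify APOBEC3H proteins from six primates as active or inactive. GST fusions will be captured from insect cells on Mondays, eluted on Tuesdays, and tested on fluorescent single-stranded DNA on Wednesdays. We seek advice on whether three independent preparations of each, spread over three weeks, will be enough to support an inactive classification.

Review: Every replicate passes through the same handling before measurement. Repetition exposes random failures, but a step that consistently disables an enzyme simply yields consistent negatives. Here, elution or the wait could put an active protein in the inactive column three times over.

Insect-derived GST-APOBEC3H of human haplotype I can lose all detectable activity upon elution, for unknown reasons, and needs assaying on freshly washed beads. It also deteriorates while bound at 4°C. Whether these six do likewise is only a suspicion, but no eluate alone should earn an inactive label.

Keep three preparations, and move capture and assay to one day. In the first week, compare each protein's beads and eluate at matched amounts, with catalytic-mutant controls. If any is active only when bound, run the whole panel on fresh beads.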